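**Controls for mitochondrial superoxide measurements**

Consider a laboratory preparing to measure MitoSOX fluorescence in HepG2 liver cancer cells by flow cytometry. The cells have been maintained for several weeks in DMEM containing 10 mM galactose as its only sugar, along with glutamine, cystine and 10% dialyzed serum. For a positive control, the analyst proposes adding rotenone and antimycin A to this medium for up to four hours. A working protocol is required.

The proposed approach is appropriate. Adding these inhibitors to growth medium can give a weak control when glycolytic cells have glucose available, probably because glucose supplies ATP and the NADPH used in antioxidant defense. Such cultures may need a change to glucose-free medium during treatment. These HepG2 cells, however, grow on galactose with dialyzed serum. They rely on respiration and have essentially no glucose to withdraw, so the inhibitors can go into their usual medium.

1. Seed enough wells for inhibitor-treated, vehicle and unstained samples, along with single-stain controls. Use the cultures while they are subconfluent.
2. Add 0.5 µM rotenone together with antimycin A. Try 1–10 µM antimycin, since 100 µM, although used for this purpose, is a high dose. Give the vehicle wells the same amount of solvent.
3. Incubate at 37 °C. On the first occasion, include exposures of 30 minutes, one hour and two hours as well as four, because cells that depend on respiration can die quickly once it is blocked.
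4. Stain with 5 µM MitoSOX for 30 minutes in the dark, using the serum-free base of the same medium. Reduce the dye concentration if microscopy shows staining outside the mitochondria.
5. Wash, detach the cells gently, add a spectrally compatible viability dye and analyze promptly.
6. Gate on live single cells and compare the median fluorescence of treated and vehicle samples. Adopt the lowest dose and shortest exposure that give a clear shift.

Responses to these inhibitors vary between laboratories, so verify the shift in the cells at hand before making the control routine. Cell death does not itself demonstrate superoxide production. Where specificity must be established, check that overexpressing mitochondrial superoxide dismutase (SOD2) suppresses the induced signal.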